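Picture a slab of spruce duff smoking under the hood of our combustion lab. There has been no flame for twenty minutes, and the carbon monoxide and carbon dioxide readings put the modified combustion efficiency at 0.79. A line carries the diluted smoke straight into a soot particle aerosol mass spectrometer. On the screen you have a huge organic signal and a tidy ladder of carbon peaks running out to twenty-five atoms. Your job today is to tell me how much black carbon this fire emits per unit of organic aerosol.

Climb four rungs of that ladder, and then stop. Add them all and you may be ten times too high, because the laser seems to char organic material and then report its own char as soot. Could you keep five? No, because the fifth rung carries more of the excess than any other. Could you subtract the laser-off spectrum? That fails too, since the extra carbon appears only with the laser on.

So take the high-resolution carbon peaks at m/z 12, 24, 36 and 48, in nitrate-equivalent mass. Organics contaminate the first, so set it from the third using your calibrant's ratio. Add the four, and divide by the product of collection efficiency and a relative ionization efficiency calibrated on those same peaks. Finally, divide by the organic aerosol recorded during the same laser-on periods.

I should warn you that charring is an inference, and the evidence is slim and supports only the ratio. Test your answer against thermal-optical filters, where it should approximate elemental carbon divided by 1.8 times the vapor-corrected organic carbon.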